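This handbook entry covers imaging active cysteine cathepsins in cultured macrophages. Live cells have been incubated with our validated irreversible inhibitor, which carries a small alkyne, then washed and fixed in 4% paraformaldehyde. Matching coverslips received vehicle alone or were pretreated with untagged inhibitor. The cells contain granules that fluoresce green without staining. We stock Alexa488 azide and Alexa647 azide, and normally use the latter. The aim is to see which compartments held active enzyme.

The inhibitor is already covalently attached to its target before any dye is added, so use Alexa647 azide as usual. A dye becomes a concern for affinity when it is joined to a small inhibitor beforehand. It then forms part of the ligand, even on an exposed linker, and can weaken binding enough that fixed samples do not stain. Here binding is complete and irreversible, and background can decide the color.

1. Rinse the coverslips three times in PBS to remove fixative. Avoid buffers preserved with sodium azide, which can interfere with the click reaction.

2. Permeabilize with 0.1% Triton X-100 for 10 minutes, because the charged dye needs access to internal compartments.

3. Block with 3% bovine serum albumin for 30 minutes to reduce nonspecific sticking.

4. Prepare the copper click mixture with Alexa647 azide according to the kit instructions. Add fresh ascorbate last and use the mixture promptly, since the active copper oxidizes in air.

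5. Cover the cells with the mixture for 30 minutes at room temperature, keeping them dark to protect the dye.

6. Wash at least three times, counterstain the nuclei and mount. Thorough washing removes free dye without releasing the covalently bound inhibitor.

7. Take both controls through the same steps. The vehicle coverslip shows background from the detection chemistry, while the pretreated coverslip shows how much labeling depends on available inhibitor binding sites.

8. Image all coverslips in far red at identical, unsaturated settings, which avoids most of the granule fluorescence and permits a fair comparison. Interpret signal above both controls as enzyme that was active during the live incubation.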